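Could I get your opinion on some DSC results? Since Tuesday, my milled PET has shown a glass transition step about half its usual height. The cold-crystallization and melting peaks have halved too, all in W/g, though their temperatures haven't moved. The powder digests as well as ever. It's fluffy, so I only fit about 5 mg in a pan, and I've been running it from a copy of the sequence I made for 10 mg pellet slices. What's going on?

Almost certainly, your copied sequence still has 10 mg entered as the sample mass. The software divides the heat flow from 5 mg by 10 mg, so every feature in W/g halves while the temperatures stay put. A real change in the PET would be very unlikely to shrink all three equally, and the normal digestion suggests your powder is fine.

Open a run from Tuesday onward and compare its mass field with your recorded weight. If they differ:

- Enter the true mass and reanalyse, or multiply the W/g and J/g values by the entered mass divided by the true mass. You needn't rerun anything you have a weight for.
- Recalculate crystallinity, since the values from those runs will also be about half what they should be.
- Save a separate powder sequence with the mass field cleared, so the old value can't carry over.

If the masses were entered correctly, check the balance and pan tare, then run indium. It should melt at 156.6 °C with an enthalpy of about 28.6 J/g, and roughly half that enthalpy would point to the heat flow calibration.

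Five milligrams is plenty for PET. Tamping the powder with a clean, flat rod before crimping improves thermal contact, and weighing after crimping accounts for any that escapes.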